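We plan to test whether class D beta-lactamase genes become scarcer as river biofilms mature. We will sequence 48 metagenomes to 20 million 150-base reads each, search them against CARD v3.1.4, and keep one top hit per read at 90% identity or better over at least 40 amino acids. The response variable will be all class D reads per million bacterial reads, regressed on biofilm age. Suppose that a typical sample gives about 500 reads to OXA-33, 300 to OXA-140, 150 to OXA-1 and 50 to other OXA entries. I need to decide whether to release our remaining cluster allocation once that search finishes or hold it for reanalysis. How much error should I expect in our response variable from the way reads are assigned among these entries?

Many OXA entries are nearly identical, and a 150-base read covers at most 150 / 3 = 50 amino acids. Top hits will therefore often be ties or near ties, making the counts for individual variants unreliable.

The response, however, is their sum: 500 + 300 + 150 + 50 = 1,000 reads. OXA-33, OXA-140 and OXA-1 are all class D, so moving a read among them, or to another OXA entry, leaves that total unchanged. Keeping one hit per read also prevents redundant entries from inflating it.

A false or hidden decline would require reads to enter or leave the class. Confusion with classes A, B or C is implausible at 90% identity over 40 amino acids, because those enzymes are far too divergent. Discarding ambiguous reads could lower the count, but the stated rule retains a top hit. A shift between catalogued variants as biofilms mature would change the labels while the reads continued to be counted.

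Divergent environmental class D genes could fall below the threshold, so the measurement covers genes resembling those in CARD. That limits its scope, but reassigning the accepted reads would not alter it. Counting noise is likewise separate from assignment, at roughly √1,000 ≈ 32 reads, or 32 / 1,000 = 3.2%, if reads are independent. The bacterial denominator does not depend on which OXA entry wins.

The expected error from assignment among these entries is therefore essentially zero, with high confidence because it follows from how the total is defined. The remaining allocation can be released once the search finishes.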